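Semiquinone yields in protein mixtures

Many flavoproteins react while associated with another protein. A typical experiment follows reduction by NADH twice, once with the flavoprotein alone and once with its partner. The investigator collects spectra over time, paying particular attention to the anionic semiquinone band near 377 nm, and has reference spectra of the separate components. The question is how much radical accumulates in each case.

Spectral fitting corrects for overlapping NADH and hydroquinone changes, but it assumes that association leaves each spectrum intact. A partner can lower semiquinone absorbance even as it promotes semiquinone formation. The resulting error is ΔA/(Δε × path length). With a semiquinone-minus-oxidized Δε of 6 mM⁻¹ cm⁻¹, a loss of 0.05 over 1 cm conceals about 8 μM radical.

Yields should therefore rest on electron paramagnetic resonance (EPR). Matched endpoints with and without partner are frozen, together with resting protein and standards of known radical concentration. All are recorded under the same nonsaturating conditions, and concentrations are read from a plot of double integral against standard concentration. These endpoints supply no formation rates.

The optical effect is measured separately. Flavoprotein is titrated anaerobically with dithionite to its maximal 377 nm peak, then mixed with partner without further reductant. A rapid fall below the dilution-corrected sum of the individual spectra implicates binding, provided the partner stays oxidized and EPR shows no radical loss.

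Only one protein pair underlies this advice, so each system needs testing. Where mixed and summed spectra match for the relevant redox states, ordinary fitting remains valid.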